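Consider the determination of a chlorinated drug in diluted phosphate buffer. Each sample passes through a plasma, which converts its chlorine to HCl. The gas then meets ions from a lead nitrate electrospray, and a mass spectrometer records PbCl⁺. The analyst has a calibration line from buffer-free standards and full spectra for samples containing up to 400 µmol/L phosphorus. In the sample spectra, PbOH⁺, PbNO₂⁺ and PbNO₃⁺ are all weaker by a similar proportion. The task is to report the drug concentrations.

Any correction should come from the measured response to chlorine. Dividing by reagent ion intensity assumes that every lost reagent ion has become inert. However, phosphoric acid converts these ions into PbH₂PO₄⁺, which probably still reacts with HCl because lead favors chloride. The reagent ions therefore lose roughly three times as much signal, proportionally, as PbCl⁺ does, even when they all fall together. Normalizing to them inflates the result.

1. Confirm that the metal is selective. It should be multiply charged, with a first aqueous chloride formation constant above log K = 1 and greater than that for nitrate. Check nitrite too, since the plasma makes HNO₂, and avoid strongly hydrolyzing metals, which give few reagent ions.

2. If choosing among metals, compare sensitivity and reactivity, which is sensitivity divided by total reagent ion intensity, including hydrates. Lead is a good starting choice.

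3. Inject a fixed drug concentration with increasing phosphate, covering the sample range. This step matters most. At each level, calculate S, the chlorine response relative to the clean standard, and f, the fraction of original reagent ions remaining. Scan widely for new lead-containing ions.

4. To interpolate, fit S ≈ f + α(1 − f), where α is the apparent relative reactivity of the converted ions. Expect about 0.7, but refit for each setup and matrix, because the formula is an unvalidated approximation.

5. Subtract the blank, which includes any chloride from the lead electrolyte, and divide each apparent concentration by the appropriate S. Confirm the result by spike recovery in actual samples.

The evidence for this behavior is limited to model compounds at up to about 500 µmol/L phosphorus, and the reaction of PbH₂PO₄⁺ with HCl is inferred. Do not expect the same tolerance from an unselective metal such as barium.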